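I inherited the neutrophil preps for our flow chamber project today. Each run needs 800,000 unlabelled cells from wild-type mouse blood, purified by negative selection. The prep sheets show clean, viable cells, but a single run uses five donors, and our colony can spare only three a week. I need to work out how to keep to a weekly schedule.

Ordinarily I would add a slow spin to clear platelets, but that leaves behind those already riding on neutrophils, and such pairs probably get thrown out during selection. I should remove platelets in the living donor instead. After approval, I'll inject anti-GPIbα intravenously at around 2 µg/g the evening before, handle the mice gently, and verify by CD41 that over 90% of platelets are gone. Doubling our yield would be enough and seems plausible, though it is poorly established. I'll switch only if output divided by input neutrophils beats isotype controls, with activation and adhesion unchanged.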